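A microbiologist would naturally expect swabs and pressed-on growth gel to give similar bacterial counts, as they do on steel. On copper, swabs yield far fewer colonies, probably because injured cells die during handling, and the metal looks more effective.

Likewise, a gene-delivery dose that seems small can give newborn mice dozens of brain vessel lesions when only a few are wanted. Customary doses aim to reach many cells, and young vessels may be unusually susceptible. Both expectations were set on different cases.

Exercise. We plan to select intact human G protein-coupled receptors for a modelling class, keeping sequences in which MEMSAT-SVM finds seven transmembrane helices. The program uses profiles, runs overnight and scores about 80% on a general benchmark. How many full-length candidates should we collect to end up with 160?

Solution. Answering 200 transfers a success rate between populations, which assumes that the new one behaves like the old. The varied benchmark corresponds to steel or routine dosing, and our family to the special case. Relatives can all trigger one weakness, so we could fall short while discarding sound receptors.

General scores, profiles and a familiar fold say little about accuracy within a family. This tool can return seven for only about half of human receptors, leaving roughly 100. Results vary between labs, however, and even predictor rankings reverse. Remove signal peptides, then test several predictors on known members of each large subfamily. Select by curated annotation or an evidence-constrained consensus, and divide 160 by your own pilot's pass fraction.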